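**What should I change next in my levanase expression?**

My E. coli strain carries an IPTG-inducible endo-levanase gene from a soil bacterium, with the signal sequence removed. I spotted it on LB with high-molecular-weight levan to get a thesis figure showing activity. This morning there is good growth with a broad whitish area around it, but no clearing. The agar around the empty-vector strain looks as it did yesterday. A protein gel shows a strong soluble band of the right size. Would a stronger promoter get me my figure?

**Best answer**

Test that whitish area before you reclone, because it may already be your figure. An endo-levanase can make levan agar cloudier when digestion is partial, even if the clone is highly active. The likely progression is from unchanged to turbid to clear, so waiting for transparency misses the middle stage.

You can establish what happened as follows.

1. Pour LB agar with 0.5 mM IPTG and 5 g/L high-molecular-weight levan that has been dialysed to remove small sugars.
2. Spot 5 µL each of overnight expression and empty-vector cultures. If you have purified enzyme, also spot about 20 µg in 5 µL, which may give a clear centre with a cloudy border.
3. Leave the plate overnight at room temperature, then record cloudy and clear zones separately. Both count as candidate positives.
4. Take small plugs under the growth, inside each zone, at its border and far away, sampling the control too. Melt them at 100°C.
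5. Load 0.5 µL of each onto a silica thin-layer plate beside levan, fructose, sucrose, 1-kestose and nystose.
6. Develop the plate twice in chloroform, methanol and water (90:65:15 by volume) in a fume hood.
7. Dip it in water-saturated butanol containing 3% urea and 1 M phosphoric acid, and heat it at 120°C for 10 minutes.

Uncut levan stays where you loaded it. If the whitish agar gives an oligosaccharide ladder that distant and control agar lack, you have evidence of endo-cleavage, and you can show the plate and chromatogram together. Fructose alone would suggest exo-cleavage, although long endo-digestion also builds up fructose and disaccharide. A liquid time course can resolve that doubt.

Do run the chromatography, since these appearances are documented for only one enzyme on one levan of roughly 5 MDa. In your legend, leave the cause of the turbidity open. Fragment aggregation is plausible but untested.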